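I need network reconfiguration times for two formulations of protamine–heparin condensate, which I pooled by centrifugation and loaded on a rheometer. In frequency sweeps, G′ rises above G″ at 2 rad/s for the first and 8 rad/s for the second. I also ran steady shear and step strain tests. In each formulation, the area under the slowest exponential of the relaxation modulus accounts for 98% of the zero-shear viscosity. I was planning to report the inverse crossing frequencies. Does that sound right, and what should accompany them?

Yes, report about 0.5 s for the first formulation and 0.13 s for the second.

The inverse crossover becomes misleading when a fast conformational mode has more than about a quarter of the slow network mode's viscosity. It then falls nearer the fast time, and recovering the slow one takes a two-mode fit of both moduli.

Your step strain tests rule that out. The area under each exponential in the relaxation modulus is that mode's viscosity. With 98% in the slowest mode, everything faster adds up to a ratio of about 0.02, comfortably below 0.25. The crossing will understate the slow time by only a few percent, which is negligible beside your fourfold difference.

For each replicate, interpolate on logarithmic axes to find where G′ first overtakes G″, and calculate τ = 1/ωx with ωx in rad/s. Give the mean and uncertainty for each formulation, along with the temperature, buffer and strain amplitude. Include the 98% figure in your methods so that readers can see why the crossing represents the slow relaxation.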